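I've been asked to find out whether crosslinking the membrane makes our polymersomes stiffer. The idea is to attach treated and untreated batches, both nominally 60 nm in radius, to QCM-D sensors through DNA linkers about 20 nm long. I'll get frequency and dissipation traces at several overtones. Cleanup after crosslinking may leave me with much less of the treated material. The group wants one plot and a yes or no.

When liposomes or exosomes bind through tethers, dissipation grows more slowly than the frequency shift, roughly as |Δf|^0.85. Their ratio ΔD/|Δf| is thus about 40% larger at a tenth of the signal. I don't know that polymersomes do the same, although in simulations hydrodynamic interaction between neighbors is enough to cause it even for rigid spheres held this far from the surface. Allowing for it is nearly free, so I will.

My first instinct was to fit each ratio against |Δf| and compare the intercepts at zero. On such a curve, though, the intercept depends on the window. My scarce crosslinked batch would cover a lower window and get a higher intercept, which could hide real stiffening. What I need most is to read both batches at an identical |Δf|.

First I'll size them by light scattering after cleanup. If crosslinking shrinks them, I'll need a control of matching size before saying anything about stiffness.

Next I'll put both in the same buffer, use the same linker, and settle on the fifth overtone with Δf divided by five throughout. I'll zero frequency and dissipation just before the particles reach the sensor, since a small offset matters a lot when the denominator is small.

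The treated batch goes first because it will probably limit the range. Once I have repeat runs of both, I'll choose a shift that every run passes, well above baseline noise, and read off ΔD there.

The plot will show ΔD against |Δf|, with a vertical line at that shift. If the crosslinked batch sits below the control on that line by more than the scatter between repeats, I'll answer yes, the measurement supports stiffening. Otherwise I'll tell the group it shows no evidence of stiffening.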